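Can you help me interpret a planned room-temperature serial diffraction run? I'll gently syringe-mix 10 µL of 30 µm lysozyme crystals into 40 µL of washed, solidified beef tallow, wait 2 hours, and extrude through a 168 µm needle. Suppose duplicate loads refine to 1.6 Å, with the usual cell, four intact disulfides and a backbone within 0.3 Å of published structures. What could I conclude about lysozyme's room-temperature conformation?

Tallow acts as a viscous, water-insoluble carrier. The crystals travel through it with mother liquor in their solvent channels, so the protein remains in an aqueous setting. If mixing or two hours in fat had crushed or dehydrated them, you would expect poorer diffraction or a changed cell. Reaching 1.6 Å with the usual cell in both loads makes meaningful damage unlikely, and the backbone agreement directly argues against distortion by the carrier.

You could conclude that lysozyme in these crystals adopts its usual native conformation at room temperature, with all four disulfides intact and a backbone matching established structures within 0.3 Å. Tallow delivery preserved that structure under your conditions.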